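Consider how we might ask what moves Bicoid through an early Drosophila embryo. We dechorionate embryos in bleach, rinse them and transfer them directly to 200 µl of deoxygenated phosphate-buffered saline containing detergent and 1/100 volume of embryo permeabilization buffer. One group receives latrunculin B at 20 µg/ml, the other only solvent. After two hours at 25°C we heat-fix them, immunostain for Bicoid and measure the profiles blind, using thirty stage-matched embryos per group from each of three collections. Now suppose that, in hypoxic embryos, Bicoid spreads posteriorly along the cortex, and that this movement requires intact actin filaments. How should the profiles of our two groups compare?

My first question is whether the drug gets in. Bleach removes the chorion but leaves the waxy layer over the vitelline membrane, which excludes most solutes. Without permeabilization, I would expect matching profiles whatever actin does. Here, though, the embryos sit in permeabilization buffer and detergent for the whole two hours. Latrunculin B is small and fairly lipophilic, and 20 µg/ml is about 50 µM, well above the low micromolar levels that usually disrupt filaments. Entry may vary between embryos, but it would have to be very poor in most of them to abolish the effect.

Next I wonder whether the embryos stay hypoxic, since 200 µl of buffer can take up oxygen from the air. However, they start in deoxygenated liquid, remain submerged and consume oxygen themselves. Both groups share these conditions, and substantial reoxygenation should show up in the solvent group as continued nuclear divisions. I would keep the tubes closed, but I don't expect this to erase the comparison.

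I also consider that actin helps hold the cortex together and anchor bicoid mRNA at the anterior. Disrupting it could loosen the source or let some protein drift inward. That limits any claim that actin directly carries Bicoid, but to hide the effect, the released material would have to reproduce a long-range posterior spread along the cortex, which seems unlikely when that route requires filaments.

I therefore expect the solvent embryos to show Bicoid extending posteriorly along the cortex, giving a longer, flatter profile. The latrunculin embryos should keep their Bicoid nearer the anterior pole, with a steeper decline and less cortical signal further back. Protein that had spread before treatment need not disappear, so the treated profile should look stalled near its starting extent.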